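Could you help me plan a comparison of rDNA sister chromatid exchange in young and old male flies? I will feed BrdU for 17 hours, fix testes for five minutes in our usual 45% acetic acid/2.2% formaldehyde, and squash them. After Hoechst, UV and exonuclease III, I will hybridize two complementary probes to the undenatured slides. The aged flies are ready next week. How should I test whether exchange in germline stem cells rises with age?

Change the fixative before you use those flies. Your comparison assumes that DNA becomes single-stranded only where the BrdU strand is removed. Five minutes in 45% acetic acid can produce signal without BrdU, probably because acid breaks let the exonuclease digest either strand. Signal on the wrong sister could create or hide exchanges, so treating both ages alike does not guarantee that the error cancels.

1. Fix for 4–5 minutes in 13% acetic acid/4% formaldehyde: 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.
2. Take males of each age that received no BrdU through the whole procedure. Their slides should be essentially blank. Since 13% is a working value from practical experience, try less acid if signal persists, checking that spreads stay readable.
3. Confirm that the probes mark opposite sisters in labeled chromosomes without exchange.
4. Score coded slides, recording exchanged and total scorable chromosomes for each male.

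Then compare ages by binomial regression with a random effect for male, and report the age effect with its confidence interval.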